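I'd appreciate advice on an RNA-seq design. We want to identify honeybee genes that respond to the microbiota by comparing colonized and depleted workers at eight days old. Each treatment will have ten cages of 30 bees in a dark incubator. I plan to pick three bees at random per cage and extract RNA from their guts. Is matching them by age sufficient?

Yes, that is reasonable here. Age matching falls short for brain expression, weight or surface chemistry, because caged workers form nurse-like and forager-like groups by day 8. In brains, those groups differ at about ten times as many genes as microbiota treatments do, which is a reason to classify bees by their cuticular hydrocarbons.

You are sequencing gut, where expression barely differs by state and microbiota affects far more genes. Keep your random sampling and replicated cages, account for cage in the analysis, and go ahead with the extractions.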